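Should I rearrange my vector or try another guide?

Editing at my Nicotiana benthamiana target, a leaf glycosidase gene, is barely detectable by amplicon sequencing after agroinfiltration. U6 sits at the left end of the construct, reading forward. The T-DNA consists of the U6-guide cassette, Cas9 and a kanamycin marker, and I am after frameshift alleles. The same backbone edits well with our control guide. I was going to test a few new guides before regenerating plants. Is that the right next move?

Best answer: Yes, test new guides. The choice of end for U6 becomes a particular concern in knock-ins, when the promoter is attached to a repair donor in the hope of opening its duplex. In that setting, a failure at the left end is a reason to try the right end reading backward. Your T-DNA has no donor. Its U6 simply makes guide RNA, and your frameshifts will come from end joining. The working control also shows that this layout can express the editing components.

1. Sequence the target region from your own plants to exclude mismatches. N. benthamiana often has two closely related copies of a gene, so work out which you need to disrupt.
2. Choose three or four guides in early coding exons shared by the relevant transcripts. Check for off-target matches, and avoid runs of four or more thymines, which can terminate polymerase III.
3. Clone each into your existing backbone.
4. Infiltrate them side by side, including your control guide and a sample without a guide. Use several plants and repeat independently.
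5. Collect tissue after about three days and sequence the target amplicons. Divide reads with indels at the cut site by total aligned reads, and compare that fraction with the no-guide background.
6. Transform with the best guide. For a 95% chance of at least one useful plant at frequency p, regenerate ln(0.05)/ln(1−p) plants. An assumed frequency of 20% calls for 14, but allow extra because leaf assays predict stable editing only roughly.
7. Genotype every relevant gene copy in the regenerants. Confirm that the frameshifts are inherited, and select progeny that have lost the T-DNA if you need transgene-free lines.

You can leave U6 where it is.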